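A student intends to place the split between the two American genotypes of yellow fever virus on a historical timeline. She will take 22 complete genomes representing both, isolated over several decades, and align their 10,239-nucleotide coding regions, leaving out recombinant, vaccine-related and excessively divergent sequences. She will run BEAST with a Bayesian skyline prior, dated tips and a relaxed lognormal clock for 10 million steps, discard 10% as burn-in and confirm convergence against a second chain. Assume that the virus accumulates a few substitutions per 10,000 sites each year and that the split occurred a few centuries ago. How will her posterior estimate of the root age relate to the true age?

Let's start with whether 22 genomes can calibrate a clock. At roughly 3 substitutions per 10,000 sites per year, we get about three changes per genome per year. Across, say, 40 years of sampling, the newest lineages gain about 120 substitutions over the oldest, against counting noise of perhaps 10 to 20 among related isolates. To lose the signal, we would need sampling compressed into a few years, or a far slower rate. Dates that track genotype could weaken it, which a regression of root-to-tip distance on date would help reveal, but we have ample change to measure.

Next we ask whether sites saturate before we reach the root. If the split was 300 years ago, each lineage has accumulated roughly 0.09 substitutions per site, or 0.18 between genotypes. Even if most fall at third codon positions, that is only about 0.4 to 0.5 per site there. Repeat hits occur, but a model with gamma rate variation or codon partitions can correct for them. Severe compression of deep branches would require much older divergence.

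Finally, we are extrapolating perhaps five to ten times beyond the sampling window. A 25% rate error becomes roughly 60 to 100 years at the root, and the relaxed clock adds uncertainty. That broadens the posterior without strongly pushing it in either direction.

So, with the chains converged, we expect her estimate to land reasonably near the true age, a few centuries back. Its 95% credible interval will probably contain the truth and span roughly one to a few centuries.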